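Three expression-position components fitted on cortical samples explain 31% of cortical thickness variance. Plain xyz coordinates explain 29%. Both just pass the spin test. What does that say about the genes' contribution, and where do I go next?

It gives little evidence that the genes add anything beyond position. Your components were trained to reproduce xyz, so similar fits are expected, and two percentage points could easily be noise. The spin tests assess each model separately and say nothing about the difference. Genes could still matter, but this design can't separate them from location.

Next, refit on the whole brain, correcting for donor across all structures together, and only then extract the cortical scores. Contrasts between structures can reveal axes that cortex alone misses, though they may not help for thickness.

For both versions, compare xyz alone with xyz plus the components, using spatially blocked cross-validation and refitting the components within each fold. Check that any gain survives leaving out each donor.

If there is none, try cortical expression principal components, which are less tied to cortical coordinates. If those also add nothing, report that thickness follows a broad spatial trend that expression shares.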